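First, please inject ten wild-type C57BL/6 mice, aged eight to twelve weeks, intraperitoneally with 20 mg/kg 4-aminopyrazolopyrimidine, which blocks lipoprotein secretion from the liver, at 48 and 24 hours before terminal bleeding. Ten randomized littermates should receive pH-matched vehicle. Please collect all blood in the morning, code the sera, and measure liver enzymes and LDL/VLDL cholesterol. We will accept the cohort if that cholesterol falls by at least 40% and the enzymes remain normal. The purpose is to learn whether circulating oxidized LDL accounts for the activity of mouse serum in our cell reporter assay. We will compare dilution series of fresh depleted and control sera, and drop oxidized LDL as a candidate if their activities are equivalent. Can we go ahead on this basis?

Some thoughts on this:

Dropping oxidized LDL after an equivalent result assumes that treatment removed it and left the serum otherwise comparable. Blocking lipoprotein export traps fat in the liver, and an injured liver could release substances that affect your reporter. Your short course and requirement for normal enzymes make substantial injury unlikely in an accepted cohort, so I would not stop for that.

The drug is also an adenine analogue, and any left in the serum could act directly on your cells. The dose is about 150 micromoles per kilogram, but a day of clearance followed by dilution into medium should reduce exposure considerably. To produce false equivalence, the remainder would also have to offset the lost activity across the dilution series. That seems unlikely, although carryover would deserve attention if activity fell.

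The larger difficulty is what happens to the particles still circulating. Stopping secretion removes the supply of fresh lipoprotein, leaving an older population, and this drug also lowers HDL, which carries antioxidant enzymes and accepts oxidized lipids. Oxidized LDL is only a small fraction of the total and is cleared by different receptors, so it need not follow cholesterol down. For illustration, if the pool falls from 100 units to 60 while its oxidized share rises from 3% to 5%, you have three units in both sera. The cohort would pass, and the curves would match even if oxidized LDL caused all the activity. Even a proportional fall would shift the curve only about 1.7-fold, less than one doubling dilution. I cannot say which way oxidized LDL will move, but I am confident that cholesterol alone cannot tell you.

Please change the acceptance rule before we inject. We should measure oxidized LDL directly in the coded sera, using an assay validated for mice, and require a fall large enough for your dilution series to resolve. Without that demonstrated fall, equivalent activity would be inconclusive, and oxidized LDL should stay on your list.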